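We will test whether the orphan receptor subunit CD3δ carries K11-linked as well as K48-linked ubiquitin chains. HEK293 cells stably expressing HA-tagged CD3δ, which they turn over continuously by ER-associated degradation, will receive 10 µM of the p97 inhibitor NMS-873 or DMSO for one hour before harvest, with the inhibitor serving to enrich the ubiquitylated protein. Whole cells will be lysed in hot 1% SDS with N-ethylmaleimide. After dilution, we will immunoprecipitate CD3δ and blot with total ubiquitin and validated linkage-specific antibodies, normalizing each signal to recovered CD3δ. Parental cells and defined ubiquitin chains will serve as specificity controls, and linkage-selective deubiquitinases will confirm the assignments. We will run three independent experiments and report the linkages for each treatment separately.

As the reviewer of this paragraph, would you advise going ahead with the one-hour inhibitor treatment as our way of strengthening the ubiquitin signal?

The p97 ATPase extracts ubiquitylated CD3δ from the ER membrane on its way to the proteasome. Because these cells turn the protein over continuously, blocking extraction should build up modified CD3δ within an hour, without any need to induce degradation first.

The main concern is that the inhibitor could change the chains as well as their abundance. A stalled substrate spends longer near its ligases and may acquire longer or differently linked chains. That would matter if treated cells were used as the sole evidence for what happens in normal turnover. Here, however, a DMSO arm is processed alongside them and the linkages are reported separately for each treatment. A K11 signal in both arms would support its presence during ordinary degradation, while a signal seen only with NMS-873 would show that CD3δ carries it when p97 is inhibited. The design already keeps those claims apart. The short exposure should also limit secondary effects of ER stress.

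A second possibility is that the inhibitor moves the protein out of the material being sampled. Blocking extraction could deplete ubiquitylated CD3δ from a cytosolic fraction, but whole cells lysed in hot SDS should yield the membrane pool too. The same denaturation separates CD3δ from ubiquitylated binding partners, whose chains might otherwise be attributed to it, and together with N-ethylmaleimide it protects against chain loss after lysis.

Finally, a stronger signal might simply reflect more recovered protein, or abundant K48 chains reacting with the K11 antibody. Normalization to CD3δ addresses the former, and the defined chains and selective deubiquitinases address the latter. Parental cells will reveal background from the immunoprecipitation.

I advise going ahead with the one-hour treatment as written. I am fairly confident that it will strengthen the ubiquitin signal, and the existing controls are sufficient to interpret the result.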